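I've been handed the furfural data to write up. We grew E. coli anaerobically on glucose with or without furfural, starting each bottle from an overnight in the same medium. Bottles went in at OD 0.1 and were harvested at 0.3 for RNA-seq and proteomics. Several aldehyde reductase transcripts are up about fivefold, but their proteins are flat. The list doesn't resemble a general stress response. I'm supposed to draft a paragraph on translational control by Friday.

Wait: 0.1/0.3 means a third of the harvested biomass came from the overnights, stable proteins included. My controls could have arrived loaded with reductases. Their overnight may have accumulated acetaldehyde and induced these very genes, while the treated overnight cleared its furfural and relaxed. Matching the media wouldn't prevent that, and it needs no general stress signature. I'll measure the reductases in each inoculum separately, then resample after about eight doublings, when any hidden induction should show. Friday's paragraph will say: transcripts induced, no protein difference detected at 1.6 doublings, carryover plausible.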